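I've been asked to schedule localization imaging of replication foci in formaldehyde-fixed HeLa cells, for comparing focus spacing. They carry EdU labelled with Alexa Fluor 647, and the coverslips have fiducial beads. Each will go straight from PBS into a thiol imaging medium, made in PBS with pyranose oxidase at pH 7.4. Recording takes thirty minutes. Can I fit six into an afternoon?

Drift is the obvious worry, but the beads let me correct it.

I'm also swapping the medium just before measuring distances, and a sudden chemical change can deform even a fixed specimen. Fixed nuclei dropped to about pH 3.6 lose roughly 40% of their volume in ten minutes, for unknown reasons, which is why acid imaging calls for hours of gradual acidification.

That effect needs a fall in pH, though. Mine start and finish at 7.4, and pyranose oxidase doesn't acidify the medium as it removes oxygen. So I'll exchange directly, record as soon as the stage settles, and report spacings without a shrinkage correction. Six coverslips, with ten minutes each for mounting, will take four hours.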